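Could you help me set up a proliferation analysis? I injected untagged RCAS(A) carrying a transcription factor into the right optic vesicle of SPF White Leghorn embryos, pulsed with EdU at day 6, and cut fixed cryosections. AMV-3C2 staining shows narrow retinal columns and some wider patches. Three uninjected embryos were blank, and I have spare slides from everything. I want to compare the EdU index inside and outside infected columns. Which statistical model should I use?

Establish which columns are infected before fitting anything. AMV-3C2 detects p19 Gag, which SPF embryos commonly make from endogenous proviruses, sometimes in columns resembling clones. Expression varies among flockmates, so three blanks cannot clear your injected embryos. Counting endogenous columns as infected could dilute an effect or create one.

1. Relabel spare slides for subgroup A envelope, gp85. The endogenous loci are subgroup E. Start chicken anti-A antiserum at 1:5000 overnight at 4°C, and detect with fluorescent anti-chicken IgY.
2. Support for this antiserum is anecdotal, so titrate it on known infected and uninjected tissue. Uninjected Gag-positive tissue should be envelope-negative. Include a secondary-only slide to reveal the embryo's own IgY.
3. If the antiserum is unavailable, hybridize a probe against the subgroup-specific regions of gp85.
4. Outline infected columns from envelope signal with the EdU channel hidden, and confirm transcription factor expression separately.

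Then compare EdU fractions in envelope-positive and neighboring envelope-negative retina at matched positions. A paired analysis, with one difference per embryo, will do.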